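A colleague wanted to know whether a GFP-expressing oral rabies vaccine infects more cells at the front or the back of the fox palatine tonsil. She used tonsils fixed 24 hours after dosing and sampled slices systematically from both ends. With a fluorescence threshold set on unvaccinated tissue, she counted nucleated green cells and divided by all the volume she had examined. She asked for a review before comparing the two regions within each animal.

Go ahead with the comparison using the GFP counts. Green fluorescence becomes an incomplete marker in fox tonsils from the second day after vaccination, when viral nucleoprotein accumulates and some heavily stained cells show no GFP. A series reaching those days would need infection scored by nucleoprotein staining. All her tissue was fixed on day 1, when the two markers coincide, so that late undercount does not arise. She can calculate the front-minus-back density difference for each fox and analyze those paired differences, treating animals as the replicates.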